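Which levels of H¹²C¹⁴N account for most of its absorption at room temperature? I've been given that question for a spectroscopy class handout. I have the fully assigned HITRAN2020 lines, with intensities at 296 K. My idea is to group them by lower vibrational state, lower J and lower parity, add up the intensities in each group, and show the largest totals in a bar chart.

The thing to consider is which columns my totals rely on. This release has the wrong P/Q/R branch on something like two fifths of its fully assigned H¹²C¹⁴N lines. That matters whenever a join or grouping uses branch or upper J, because different transitions get paired or different upper levels get pooled. For such a job, I'd first match the lines to the 2014 ExoMol list on lower state, wavenumber and intensity, and correct their branches.

My groups are defined entirely by the lower state, though, and the quantity I'm adding is intensity. The branch errors leave both intact. A line marked R that should be marked Q still starts from the same level and contributes the same amount to the same bar. Relabelling would leave every total unchanged.

I'll group the file as it stands by lower vibrational state, J and parity, sum the 296 K intensities, sort the totals from largest to smallest, and draw the chart.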